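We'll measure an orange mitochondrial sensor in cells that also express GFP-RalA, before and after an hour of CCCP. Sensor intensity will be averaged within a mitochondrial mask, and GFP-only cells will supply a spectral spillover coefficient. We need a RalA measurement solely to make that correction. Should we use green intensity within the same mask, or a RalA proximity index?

A strict boundary gives me pause, because it excludes responses that occur nearby without crossing it. After CCCP, Ral tends to form puncta flanking mitochondria, and within-mask intensity then undercounts recruitment.

That may well happen in your cells, but it misleads only someone asking how much RalA has relocated. You need to know how much GFP light contaminates particular pixels. Light falling outside them never enters your sensor average, and any that blurs into them is included in the green reading.

Use the same mask. At each time point, multiply its background-subtracted green mean by the spillover coefficient, and subtract the product from the background-subtracted orange mean.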